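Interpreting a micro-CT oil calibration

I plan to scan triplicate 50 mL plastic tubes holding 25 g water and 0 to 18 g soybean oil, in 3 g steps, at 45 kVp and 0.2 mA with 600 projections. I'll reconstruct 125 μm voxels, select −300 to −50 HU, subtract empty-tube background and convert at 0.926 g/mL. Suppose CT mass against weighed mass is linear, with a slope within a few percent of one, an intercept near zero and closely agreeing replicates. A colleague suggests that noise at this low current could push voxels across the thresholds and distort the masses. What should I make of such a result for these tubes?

Let's follow the oil. Once poured, it rises above the water and settles into a layer, with 3 g occupying about 3.2 mL. It barely dissolves or evaporates while waiting, any droplets from handling tend to rejoin the layer, and the scan causes negligible heating or chemical change. Even a five-degree temperature shift changes its density by only about 0.4%. So we image essentially the same oil that we weighed.

Now we give the colleague's point its due. At low current, some oil voxels may read outside −300 to −50 HU, and some water voxels may read inside. Those errors leave different signatures. Lost oil grows with the amount added and lowers the slope. Miscounted water, fixed at 25 g, raises the intercept and shows up in the oil-free tubes. A constant gain cannot cancel a proportional loss across 0 to 18 g. Losing a tenth of the oil would give a slope near 0.9, while counting just 2% of the water would add nearly 0.5 g. We see neither, and with over 1.6 million voxels per step, random counting fluctuations average away.

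The oil also touches plastic and water, creating mixed voxels. But a 125 µm layer across the tube holds only about 0.07 mL, and the empty-tube subtraction handles the wall.

We should accept the calibration: these settings measure oil mass in these tubes to within a few percent over the tested range, and noise is not materially distorting it. Tissue or finely dispersed fat would need its own check.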